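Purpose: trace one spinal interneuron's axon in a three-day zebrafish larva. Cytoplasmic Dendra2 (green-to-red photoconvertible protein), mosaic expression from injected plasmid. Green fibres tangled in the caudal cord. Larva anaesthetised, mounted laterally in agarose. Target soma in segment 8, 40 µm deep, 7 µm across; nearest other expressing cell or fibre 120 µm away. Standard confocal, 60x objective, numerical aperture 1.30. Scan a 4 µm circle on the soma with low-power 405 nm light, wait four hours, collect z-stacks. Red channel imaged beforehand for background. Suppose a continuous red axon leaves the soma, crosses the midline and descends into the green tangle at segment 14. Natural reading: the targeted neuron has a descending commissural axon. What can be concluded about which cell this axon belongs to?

The main way to be misled here is by converting a second cell, because a confocal pinhole restricts detection while the 405 nm light still passes through tissue above and below the focus. At a numerical aperture of 1.30, however, that light spreads very quickly. Even if your nearest expressing neighbour lay directly along the beam, 120 µm away, the cone there would be hundreds of micrometres wide. Compared with your 4 µm circle, that means a dose per unit area thousands of times lower. Scattering through 40 µm of larval tissue will blur the spot, but should not deliver a comparable dose at that distance.

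Could the red signal have another source? Your earlier red image accounts for existing autofluorescence and converted protein. Intense blue imaging light can also convert Dendra2, but that would redden fibres across the illuminated field, rather than pick out one leading from your soma. Nor should the label pass into a coupled neuron, since even a 26 kDa monomer is far too large for gap junctions.

That leaves whether the protein could travel so far in the time allowed. Six segments span roughly 500 µm, and a cytoplasmic diffusion coefficient of 10–30 µm² per second gives a travel time of about one to four hours. Red signal at segment 14 is therefore plausible, although it may be faint. Green fibres in the tangle contain no comparable source of red protein, so they should not divert a continuous red trace. The point where the signal fades could simply mark your detection limit, so it need not be the terminal.

If you see the continuous red axon you describe, you can assign it to the targeted soma in segment 8. That neuron has a descending commissural axon reaching at least segment 14.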